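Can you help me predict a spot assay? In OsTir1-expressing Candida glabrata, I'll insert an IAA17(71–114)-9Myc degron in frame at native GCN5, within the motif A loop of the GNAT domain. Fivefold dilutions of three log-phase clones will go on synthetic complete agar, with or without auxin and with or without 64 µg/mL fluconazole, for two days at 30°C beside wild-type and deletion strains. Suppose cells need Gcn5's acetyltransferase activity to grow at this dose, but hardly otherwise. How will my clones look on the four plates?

Let's start with what a spot reports. Growth on fluconazole tells us that Gcn5 is active, so a degraded enzyme and an intact but dead one look alike. What would we see if auxin triggered no degradation at all?

That depends on whether the tagged protein works. A terminal tag is often tolerated, but we're inserting into motif A, whose conserved loop grips the pyrophosphate of acetyl-CoA through precisely placed backbone contacts. We're adding 44 degron residues plus nine Myc repeats, roughly 150 residues altogether. To get a conditional allele, that loop would have to keep its shape despite an insertion nearly as large as the catalytic domain. That is very unlikely, and staying in frame doesn't help. A Myc blot could even show full-length protein disappearing with auxin, although it was never active.

So we expect all three clones to resemble the deletion. They should grow nearly normally on plain agar and on auxin alone, and poorly or not at all on fluconazole, both with and without auxin. Wild type should grow on all four. Fluconazole without auxin is the revealing plate, because failure there means we can't credit the sensitivity to induced depletion.

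We should move the degron to the C terminus with a flexible linker, or try the N terminus, and confirm wild-type growth on fluconazole without auxin. With a functional fusion and efficient depletion, only the plate containing both compounds should show the defect.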